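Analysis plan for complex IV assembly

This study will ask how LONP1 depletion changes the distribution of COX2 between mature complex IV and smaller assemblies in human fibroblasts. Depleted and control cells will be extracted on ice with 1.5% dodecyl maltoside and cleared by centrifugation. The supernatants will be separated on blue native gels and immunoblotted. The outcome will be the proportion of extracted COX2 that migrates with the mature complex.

We will use gentle extraction without sonication. Sonication is needed when a pellet is to be taken as evidence of aggregation. In human cells lacking sufficient LONP1, mild detergent leaves COX2 in the pellet, and sonication reduces it there while CLPX and TID1 remain insoluble. A claim of strong insolubility therefore requires an excess over control that withstands sonication.

Our outcome concerns intact complexes in the extract, and no pellet is being interpreted. Mild handling suits that purpose whatever the physical state of pelleted COX2, and sonication could disturb the assemblies we intend to measure.

1. We will harvest matched amounts of cells from independent depleted and control cultures, keeping a whole-cell sample from each.
2. Cells will be extracted for 30 minutes on ice in native buffer containing 1.5% dodecyl maltoside, at a constant ratio of detergent to protein.
3. Extracts will be cleared at 20,000 × g for 20 minutes at 4°C.
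4. Supernatants will receive Coomassie G-250 sample additive and be run cold on blue native gradient gels, without heating or SDS.
5. After transfer, we will probe for COX2 and quantify the mature complex and smaller species within the linear range of detection.
6. For each lane, we will divide the mature complex signal by the summed COX2 signal. Conditions will be compared with the independent culture as the unit of replication.
7. Denaturing blots of the whole-cell samples will confirm knockdown and measure total COX2, which declines with LONP1 depletion and will be shown separately.

We will proceed with the standard native preparation and report any difference as a change in the assembly state of extractable COX2.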